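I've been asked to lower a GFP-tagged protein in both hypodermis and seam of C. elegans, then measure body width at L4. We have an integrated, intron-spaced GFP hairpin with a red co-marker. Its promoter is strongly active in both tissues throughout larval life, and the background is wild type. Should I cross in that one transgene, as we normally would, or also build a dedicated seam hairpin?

I'd be trusting one construct to cover two tissues. That can fail when one tissue depends on the other for its supply, since being adjacent doesn't ensure delivery. A hypodermal dpy-7syn1 hairpin, for instance, can leave seam GFP bright despite systemic RNAi. That is unexplained, and results on spread are mixed, so with that driver I'd check reporters in both tissues.

But such a gap requires cells that don't make the hairpin themselves. With our promoter, the seam transcribes its own, just as the hypodermis does. Nothing has to cross between them, so a second construct would solve a problem I don't have. I'll cross in the existing transgene and compare L4 widths with those of siblings lacking it.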